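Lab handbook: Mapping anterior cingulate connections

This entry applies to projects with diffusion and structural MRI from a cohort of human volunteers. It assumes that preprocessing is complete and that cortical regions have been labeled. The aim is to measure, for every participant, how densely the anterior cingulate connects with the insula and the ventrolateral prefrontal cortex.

Streamlines follow each voxel's orientation distribution. In deep frontal white matter, front-to-back bundles dominate, often hiding these sideways connections.

1. Track normally, because reliably visible routes need no correction.
2. If they are scarce where those bundles dominate, align participants so that voxels and directions correspond.
3. In that crossing region, divide each direction's amplitude by its across-participant standard deviation at that voxel, to favor faint, consistent orientations.
4. Retrack with identical settings, so that results are comparable.
5. Check against tracer anatomy and report both runs, because validation is thin and excludes multi-tissue deconvolution.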